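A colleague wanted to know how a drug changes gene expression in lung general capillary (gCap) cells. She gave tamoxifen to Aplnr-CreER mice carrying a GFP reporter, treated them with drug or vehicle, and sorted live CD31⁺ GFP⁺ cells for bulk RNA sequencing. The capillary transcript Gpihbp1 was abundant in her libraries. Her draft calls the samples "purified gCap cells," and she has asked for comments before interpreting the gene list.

The draft should say "gCap-enriched." Roughly 4% of cells labeled by this driver sit in veins and arteries, although imaging may overlook the smallest vessels and sort purity is unmeasured. Gpihbp1 cannot settle the matter, because labeled venules express it too. If the drug changes how many such cells are collected, their transcripts will look regulated. Where that could alter her conclusion, she should pilot CD157 exclusion and Kit-high selection. She can validate these candidate gates by checking that markers she did not sort on, such as venous Slc6a2 and arterial Gja5, become depleted.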